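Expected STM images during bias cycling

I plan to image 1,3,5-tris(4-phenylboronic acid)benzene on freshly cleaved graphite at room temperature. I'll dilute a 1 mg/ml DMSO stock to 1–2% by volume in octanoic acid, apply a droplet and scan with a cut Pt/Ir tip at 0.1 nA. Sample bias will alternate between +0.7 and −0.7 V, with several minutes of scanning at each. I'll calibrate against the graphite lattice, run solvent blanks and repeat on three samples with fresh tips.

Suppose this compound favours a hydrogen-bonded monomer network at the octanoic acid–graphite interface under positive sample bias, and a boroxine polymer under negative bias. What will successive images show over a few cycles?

Let's follow a molecule from the vial. It starts in DMSO, which keeps its boronic acid groups well solvated, and is diluted into octanoic acid at roughly 20–50 μM. Once on graphite, it can lie flat and meet its neighbours while still exchanging with the liquid. At positive sample bias it joins a hydrogen-bonded network. When we reverse the bias, its boronic acid groups condense with those of its neighbours, releasing three waters per boroxine ring.

Is it now trapped? That would require ring opening to be slow compared with our several minutes of scanning, or water to be unavailable. But boroxines hydrolyse readily at room temperature, and every ring in a monolayer is exposed to the liquid. Even 0.01% water in the solvent is roughly 5 mM, about a hundred times the monomer concentration or more. Our molecule therefore has an easy route back, although well-ordered domains may take a few frames to open.

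Does its environment drift while we wait? Octanoic acid evaporates very slowly, and the small DMSO fraction is present at both polarities. We would need substantial drying or a large change in composition to stop the exchange, and neither is likely over a few cycles.

We should therefore see reversible switching in the scanned area. At +0.7 V we get the hydrogen-bonded monomer network. After switching to −0.7 V, patches of boroxine honeycomb, with a period of roughly 1.5 nm from the molecular geometry, should appear and grow over successive frames. Back at +0.7 V, they should shrink as the monomer network returns. Frames just after a switch may show both phases or some disorder, and domain boundaries and defects needn't return to the same places, but the two structures should recur with each cycle.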